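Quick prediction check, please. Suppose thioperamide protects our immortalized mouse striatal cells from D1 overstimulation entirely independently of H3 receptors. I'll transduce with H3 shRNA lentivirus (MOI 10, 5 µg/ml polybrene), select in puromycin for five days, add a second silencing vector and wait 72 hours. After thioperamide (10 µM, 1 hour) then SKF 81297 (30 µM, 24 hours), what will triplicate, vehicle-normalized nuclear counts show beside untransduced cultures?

Let's start with what the knockdown can remove. Eight or more days should allow substantial turnover of H3 protein, but by our assumption protection doesn't use it. Whether we remove 50% or 95%, thioperamide keeps its target. Nor should the drug run out: 10 µM in half a millilitre is 5 nmol, or roughly thirty billion molecules per cell for 100,000 cells.

Could transduction change the cells enough to hide protection? At a functional MOI of 10, nearly all are infected, so puromycin should hardly enrich an unusual subpopulation. Acute polybrene and vector stress should largely fade within a day or two, against our 72-hour wait. Dividing by each culture's own vehicle count cancels baseline losses. Residual stress would have to nearly abolish SKF toxicity or overwhelm the rescue, and we have no particular reason to expect either.

Growth is the other clock. With a doubling time of roughly one to two days, eight days allows about 16- to 250-fold expansion. We therefore need to split as usual and seed both populations at matched, subconfluent density for the challenge.

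We should see thioperamide protect the knockdown cultures about as well as the untransduced ones. For illustration, if SKF alone leaves 50% of vehicle counts and pretreatment restores 85% in untransduced cells, we expect roughly 50% and 85% after silencing too. A non-targeting vector control and confirmation of H3 depletion would let us read that preserved rescue as evidence of H3 independence.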